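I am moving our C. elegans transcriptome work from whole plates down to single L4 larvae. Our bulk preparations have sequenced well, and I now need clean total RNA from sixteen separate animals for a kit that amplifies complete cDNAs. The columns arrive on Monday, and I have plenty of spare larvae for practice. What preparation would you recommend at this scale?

Every single-worm library begins with breaching a tough cuticle, and its reads reflect whatever happened to the RNA during that step. Slow, warm lysis in proteinase K and detergent can leave a normal quantity of badly fragmented RNA. Subsequent shredding, milling or purification cannot undo the damage. Bead milling with no predigestion preserves the RNA at a similar yield.

As a starting recipe, drop each washed larva into 350 µL of RLT plus 1% beta-mercaptoethanol with an RNase-free 5 mm steel bead. Mill at once, unheated, for two 2-minute runs at 20–30 Hz, reversing the rack between them. Clear the lysate for 3 minutes at top speed, combine the supernatant with an equal volume of 70% ethanol, and column-purify with minimal elution volume.

Support for this comes mainly from pooled worms, and each stage needs piloting. Use your spares for three pools of about 30, checking fluorometric yield and aiming for an RNA Quality Number of 8 or higher. Lone larvae cannot be scored reliably, so include a control pool and judge individuals by cDNA length and gene-body coverage.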